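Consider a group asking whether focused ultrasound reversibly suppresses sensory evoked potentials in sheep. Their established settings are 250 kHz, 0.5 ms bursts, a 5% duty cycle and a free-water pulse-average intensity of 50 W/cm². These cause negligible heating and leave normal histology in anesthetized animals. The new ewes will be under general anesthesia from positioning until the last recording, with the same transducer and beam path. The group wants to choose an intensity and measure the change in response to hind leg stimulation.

A hasty report would give 50 W/cm² as the brain dose, overstating it about fourfold by ignoring the skull. The setting itself, however, needs no change.

Established settings do become a problem when sheep are sonicated awake. Many then shake their heads or move suddenly despite an absence of heating or injury, and each needs brief test exposures, often ending at about a third of the original intensity. These ewes remain anesthetized throughout, so that reason for lowering the dose is absent. A reduction could simply weaken the effect being sought. The group should proceed with its usual settings.

First, confirm the transducer output in water and estimate the exposure at the target. With an intensity transmission of about 0.26 for sheep skull at this frequency, the in situ pulse-average intensity is 50 × 0.26, or 13 W/cm². The temporal average is 13 × 0.05, or 0.65 W/cm². Report both as estimates, because skulls vary.

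Second, couple the transducer to the clipped scalp without trapped air, and aim at the sensory cortex opposite the stimulated leg. Keep exposure duration and spacing within the range covered by the existing safety work.

Third, stabilize anesthetic depth and body temperature, since both affect evoked potentials. Hold the leg stimulus constant and record a baseline.

Fourth, run on-target, off-target and no-ultrasound blocks in random order, using the same intensity at both sonicated sites. Record during and after each block, allowing recovery before the next.

Finally, average the evoked responses within each period and calculate 100 × (amplitude − baseline) / baseline for each animal. A decrease that appears with on-target sonication, reverses afterward and is missing from both controls supports suppression under this anesthetic.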